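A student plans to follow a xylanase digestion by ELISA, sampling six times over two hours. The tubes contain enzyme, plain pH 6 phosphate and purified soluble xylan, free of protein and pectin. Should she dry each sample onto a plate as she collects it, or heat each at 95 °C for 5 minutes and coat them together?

The second option lets a heated sample represent an unheated one, which misleads whenever some component of interest is less robust than the rest. In digests of un-pretreated grass, this very step can sharply lower soluble arabinogalactan and rhamnogalacturonan-I signals, probably because those glycans precipitate with attached proteins. Such liquids are therefore chilled, clarified and frozen.

Her substrate, however, contains no pectin or protein-linked glycan to lose, and xylan itself withstands brief heating at pH 6. Meanwhile, live enzyme could keep cutting as the plates dry, blurring her time points. She should heat each sample as it is taken and coat them all together.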